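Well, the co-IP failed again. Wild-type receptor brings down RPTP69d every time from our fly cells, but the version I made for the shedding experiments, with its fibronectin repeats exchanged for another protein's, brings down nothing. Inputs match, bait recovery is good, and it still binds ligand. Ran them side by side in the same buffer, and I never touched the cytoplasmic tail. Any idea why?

The swap has probably removed or distorted the binding site. An intact tail doesn't guarantee the interaction, and ligand binding only vouches for the ligand site. Your chimera may also still be shed. The Frazzled fibronectin swap that makes Robo1 uncleavable costs Robo3 its RPTP69d binding in cultured cells without blocking cleavage. Yours may differ, so first compare its cleavage fragments with wild type on a blot.

For the lost binding, I'd consider these in order:

1. The fibronectin repeats contact RPTP69d. Test whether a tailless wild-type receptor and a membrane-anchored version of the repeats alone bring it down. If so, restore the native repeats one at a time to map the site.
2. The chimera is stuck inside the cell. Ligand binding to intact cells would argue against this, but binding in lysate wouldn't. Compare surface staining with wild type, and redesign the domain boundaries if it is low.
3. The new repeats change the spacing or orientation of a site elsewhere. Suspect this if surface levels are normal but the native repeats alone don't bind, and try a length-matched swap from another donor.

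Start with the surface stain and tailless co-IP. If the swap blocks shedding, also try wild type with a protease inhibitor that blocks its cleavage, in case the association depends on that.

For the shedding experiments, I'd map the cut and try small changes around it, keeping the native repeats where possible. Even stalk edits could disturb binding, so require both reduced cleavage and a normal co-IP. RPTP69d raises Robo3 surface levels, so also check that coexpressing it affects each candidate's surface-to-total ratio as it does wild type's. Any phenotype from the current chimera could reflect lost RPTP69d binding, even with shedding unchanged.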